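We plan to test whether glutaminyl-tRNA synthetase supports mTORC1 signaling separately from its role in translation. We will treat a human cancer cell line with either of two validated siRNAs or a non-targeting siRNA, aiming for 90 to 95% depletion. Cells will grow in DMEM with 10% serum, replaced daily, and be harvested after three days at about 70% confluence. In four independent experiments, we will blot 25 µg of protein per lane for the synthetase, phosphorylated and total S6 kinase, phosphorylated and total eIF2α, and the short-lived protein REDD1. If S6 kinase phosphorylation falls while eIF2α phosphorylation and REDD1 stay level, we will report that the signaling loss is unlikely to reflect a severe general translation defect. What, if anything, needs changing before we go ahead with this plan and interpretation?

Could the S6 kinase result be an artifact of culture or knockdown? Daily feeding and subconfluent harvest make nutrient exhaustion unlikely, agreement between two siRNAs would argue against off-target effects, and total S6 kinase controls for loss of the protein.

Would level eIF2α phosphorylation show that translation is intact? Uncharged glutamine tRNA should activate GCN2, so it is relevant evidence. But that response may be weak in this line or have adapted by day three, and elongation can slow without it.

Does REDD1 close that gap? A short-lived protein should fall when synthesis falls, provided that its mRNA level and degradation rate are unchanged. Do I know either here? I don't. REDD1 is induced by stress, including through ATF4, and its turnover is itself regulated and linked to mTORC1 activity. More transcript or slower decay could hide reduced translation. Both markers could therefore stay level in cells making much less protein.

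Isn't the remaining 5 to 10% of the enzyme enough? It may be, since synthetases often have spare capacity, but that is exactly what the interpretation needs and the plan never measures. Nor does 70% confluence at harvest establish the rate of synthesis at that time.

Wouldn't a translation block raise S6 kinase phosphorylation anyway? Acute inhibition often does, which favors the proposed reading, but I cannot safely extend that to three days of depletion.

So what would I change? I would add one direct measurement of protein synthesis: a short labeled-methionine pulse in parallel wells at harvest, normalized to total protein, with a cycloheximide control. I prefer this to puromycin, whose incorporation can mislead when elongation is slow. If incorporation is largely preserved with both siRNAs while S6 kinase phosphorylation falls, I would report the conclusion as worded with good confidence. Have I any grounds to expect that outcome? Having found ways for both markers to fail, I cannot take comfort from them. Argument will not give me the size of the defect, but it has been found experimentally that days without most of this synthetase can cut synthesis to about a third with neither marker moving. This rests on little evidence, and only the pulse will tell me whether these cells respond similarly.

What if incorporation does fall? I would then need to know whether an equal slowdown is enough to lower the signal. I would give control cells cycloheximide at doses bracketing the measured deficit for all three days, renewing drug and medium daily, and report both total S6 kinase and its phosphorylated fraction. If that reproduces the signaling loss, I could not claim a separate role. If it does not, general inhibition becomes an unlikely explanation, although selective loss of a regulator would remain possible.

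I am unsure which result I would get, but quite sure that the interpretation must wait for the direct measurement.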